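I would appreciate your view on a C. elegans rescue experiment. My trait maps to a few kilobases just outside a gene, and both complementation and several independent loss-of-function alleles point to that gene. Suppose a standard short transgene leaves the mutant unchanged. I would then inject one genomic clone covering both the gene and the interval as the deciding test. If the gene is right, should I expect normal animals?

Run that clone alongside a wider pair of overlapping fosmids, and don't let it decide the gene's fate alone. It may well rescue, since a variant outside a gene does not predict failure. However, mapping locates only differences between strains, so it cannot tell you how much DNA a working transgene needs. For exp-1 social behavior, two fosmids covering 70 kb rescue while neither does so effectively alone, although that pair also differs in dose and gene content. At your locus, this is a risk to check.

Use the untagged gene, and equalize target gene dose, total DNA and marker between mixtures. Score your mapped trait in three or more independent lines from each.

Rescue by the single clone means you need nothing wider. Rescue by the pair alone means its additional sequence contributes, through regulation, context or other genes. In that case, verify that disabling your candidate removes rescue before shortening anything. If both mixtures fail, the transgenes have settled nothing, and you should retain the candidate on the strength of its alleles and complementation.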